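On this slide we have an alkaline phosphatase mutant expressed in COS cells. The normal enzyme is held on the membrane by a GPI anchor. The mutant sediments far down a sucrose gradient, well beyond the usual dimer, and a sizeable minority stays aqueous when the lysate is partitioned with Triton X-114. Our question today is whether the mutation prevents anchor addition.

That rapid sedimentation is your clue. It suggests aggregates, which probably shield anchors from detergent. So you give the lysate 3 M guanidine before any partitioning. Then you face a second trap: even diluted to 0.5 M, guanidine can keep PIPLC, our diagnostic phospholipase, from cutting. Let the first partition do the cleanup. Dilute, separate, keep the detergent droplet, and add eleven volumes of buffer. Only then test whether PIPLC removes the mutant from detergent. The enzyme's exact tolerance is uncertain, so follow an endogenous anchored protein alongside it.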